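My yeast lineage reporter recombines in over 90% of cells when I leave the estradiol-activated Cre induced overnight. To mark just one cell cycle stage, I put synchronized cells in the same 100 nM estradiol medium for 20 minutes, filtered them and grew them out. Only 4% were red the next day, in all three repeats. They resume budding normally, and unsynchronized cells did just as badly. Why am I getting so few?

My best bet is that 20 minutes at 100 nM gives too little active nuclear Cre. Hormone must enter and free the fusion from Hsp90, then Cre must reach the nucleus and complete recombination. Overnight induction hides a slow rate. Normal budding and the unsynchronized result argue against damage or a resistant stage.

These are the causes I'd consider, in order:

1. The dose is too low for a pulse. Try 1 µM estradiol, a common concentration for yeast Cre fusions, which should load the receptor faster.
2. Recombination is slow even with saturating hormone. Extend the pulse as far as your stage allows, or induce during an arrest and wash before release, if an arrested stage suits your question.
3. There is too little Cre present when the pulse starts. Use a stronger constitutive promoter, watching for increased background. If yours is the daughter-specific SCW11 construct, expression is restricted to part of the population and cycle. If estradiol drives Cre transcription instead, expression lag will consume much of the pulse, and a constitutively expressed Cre-EBD fusion is a better fit.

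To separate these, treat unsynchronized cells with 100 nM, 1 µM and 5 µM for 10, 20, 40 and 120 minutes, with matched solvent and overnight controls. Filter, wash and score the next day as before. Rescue at higher doses points to the first cause. If the curves overlap and rise only with time, Cre abundance or reaction speed is limiting, and raising expression will distinguish those.

Check washout at whichever dose you choose, because estradiol can linger and mark later stages. Wash with several volumes of warm medium, then freeze samples at intervals and measure the recombined junction by qPCR. The time it takes to plateau shows your true labeling window.

If no short pulse is enough, restrict Cre with a stage-specific promoter and degron, and leave estradiol on longer so that labeling accumulates over several cycles.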